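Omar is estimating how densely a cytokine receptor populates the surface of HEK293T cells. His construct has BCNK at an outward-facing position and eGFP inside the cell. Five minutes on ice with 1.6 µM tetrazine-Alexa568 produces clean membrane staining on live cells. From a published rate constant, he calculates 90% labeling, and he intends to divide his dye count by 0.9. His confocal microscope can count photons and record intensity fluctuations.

**Question 1. Is dividing by 0.9 justified?**

No. That value assumes that the cell surface behaves like a solution. On cells, labeling tends to run quickly for one to two minutes and then more than ten times slower. Omar should anticipate only around 20%, however clean the staining looks, which would make his density four to five times too low. That expectation rests on limited evidence, and other laboratories' results are mixed, so he must test it on his construct.

**Question 2. Could he drive the reaction to completion?**

He is unlikely to succeed. Yield grows less than proportionally with dye, and concentrations above his present one may harm cells. Waiting adds label slowly, while warming helps little and encourages uptake. A curve that seems to level off may simply have entered its slow phase.

**Question 3. How should he obtain the efficiency and density?**

He should count the same receptors through eGFP, as follows.

1. React a dye sample for 30 minutes with 500-fold excess BCNK, because unreacted tetrazine quenches fluorescence.
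2. Perform fluorescence correlation spectroscopy on solutions of that product and of eGFP at the imaging settings. For each, calculate B = count rate / particle number.
3. Label pre-chilled cells as before, and record equatorial sections of 15-40 cells in photon-counting mode without saturating the detector.
4. Apply the same membrane mask to both channels and calculate N = mean counts / (pixel dwell time × B).
5. Divide the eGFP number by 0.8 to include nonfluorescent copies.
6. Report efficiency as N(dye) / N(eGFP) and density as N(eGFP) / (πw₀z₀), with lateral focal radius w₀ and axial radius z₀.
7. Verify that efficiency does not vary with expression and that cells lacking BCNK barely stain. Repeat the measurement whenever the site or ligand state changes.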